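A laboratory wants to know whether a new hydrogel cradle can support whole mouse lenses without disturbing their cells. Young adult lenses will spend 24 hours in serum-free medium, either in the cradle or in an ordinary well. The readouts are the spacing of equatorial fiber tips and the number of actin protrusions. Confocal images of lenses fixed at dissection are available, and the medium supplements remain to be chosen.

Each tip's final shape reflects its starting shape, the cradle and the medium. Isolating the cradle therefore requires a medium that changes little.

Omitting FGF2 produces extra protrusions and deformed packing. Supplying 5–25 ng/mL suppresses protrusions and tightens packing, potentially concealing a disturbance. The appropriate dose lies between, at about 1 ng/mL, a hundredth of what differentiates explants.

It follows that both groups should receive 1 ng/mL. Since that value rests on mostly qualitative evidence, confirm that lenses in ordinary wells resemble those fixed at dissection before judging the cradle.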